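A cell biologist would naturally assume that if bile alone destroys a cultured gut lining, bile with bacteria must be worse. Yet in static cultures with little oxygen above the cells, bile and gut bacteria can each break the barrier separately and leave it intact together. Nobody knows why.

Wheat breeders meet a related surprise. Lines that withstand the fungal disease bunt in the field can succumb after long artificial chilling and greenhouse growth, probably because the cold undermines resistance. Both tests depart from real life, and both report a weakness that more natural conditions do not bear out.

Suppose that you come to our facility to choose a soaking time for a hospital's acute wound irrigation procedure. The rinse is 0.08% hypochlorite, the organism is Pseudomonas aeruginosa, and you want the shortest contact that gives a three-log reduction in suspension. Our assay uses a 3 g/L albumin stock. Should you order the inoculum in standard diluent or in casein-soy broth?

Bacteria in diluent and a trace of albumin are as far from home as the sterile gut lining or the indoor wheat, although no common mechanism is implied. Here they lack the digested proteins of exudate, which probably soak up chlorine. Killing can appear several logs greater than in equally diluted acute exudate, and you could recommend too short a soak.

The gut example might tempt you to add everything available, but our dirty load, albumin with erythrocytes, can protect bacteria more than exudate does. For chlorine rinses, the kind of organic matter outweighs the amount of protein.

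Order the broth, which contains 20 g/L peptone. We hold one volume of that suspension with one of albumin for two minutes, then add eight of rinse, for a final 2 g/L peptone and 0.3 g/L albumin. Request neutralization at 1, 5 and 15 minutes, because a load can delay killing without preventing it. The recipe rests on limited evidence and is unvalidated for undiluted exudate, bleeding wounds and biofilms, so confirm your provisional time with pooled acute exudate.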